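A clump of nuclei, still attached but no longer green, is what a fluorescent, cell-fusing virus can leave behind. From my reading, scoring by fluorescence calls these dying cells uninfected, while a nuclear stain reveals them. More generally, a signal that damage extinguishes can't provide a complete census of damage.

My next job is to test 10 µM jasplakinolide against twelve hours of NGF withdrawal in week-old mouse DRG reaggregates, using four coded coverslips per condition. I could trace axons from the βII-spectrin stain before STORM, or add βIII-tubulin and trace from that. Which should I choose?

Tracing from spectrin lets the thing being tested decide what gets seen, so severe losses would go unrecorded. Spectrin corresponds to the green signal, and tubulin to the nuclei. I'd overestimate protection.

The match is imperfect, because here the supposed protector removes the signal, for unknown reasons. Jasplakinolide leaves most regions ordered and some bare, while withdrawal leaves spectrin disordered but fully present. That calls for a drug-only control, alongside vehicle with NGF.

I'll trace from tubulin and keep every axon with gaps. I'll work from about 3 mm out to 40 µm before the tip, as healthy proximal axons appear poorly periodic. Then I'll report two numbers: the spectrin-positive share of centerline length, and the periodicity amplitude.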